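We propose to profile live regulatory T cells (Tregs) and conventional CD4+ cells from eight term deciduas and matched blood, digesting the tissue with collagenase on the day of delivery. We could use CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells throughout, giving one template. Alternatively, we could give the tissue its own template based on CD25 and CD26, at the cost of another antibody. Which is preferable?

Review. A single template carries a definition from the population it was built for into one that may differ. Real members lacking the required trait are then dropped, and the remainder seem to confirm the definition. Fisheries analysts meet this when they recognise port visits only by positions transmitted in port: boats whose transmitters fall silent appear never to have docked.

Here the required trait is low CD127, which some decidual Tregs lack. Sequencing only those that resemble blood Tregs could understate the tissue differences you hope to find.

I favour the second option. Sort decidual Tregs as CD25-high CD26-low irrespective of CD127, and retain the first template for blood. Take decidual conventional cells as CD25-low/intermediate, with a gap below the Tregs. Do not trim them by PD-1, because PD-1-high FOXP3-negative cells are probably ordinary effectors.

Findings differ among groups, so please budget for a pilot on several donors. Fix identically digested, surface-stained aliquots, stain for FOXP3 and Helios, and set boundaries by both the purity of each gate and the proportion of all double-positive cells it recovers.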